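Adding magnesium to crude membranes containing UBIAD1, the enzyme that makes vitamin K2, slows its use of a long lipid donor but speeds its use of shorter ones. Nobody knows why. One buffer can therefore distort the enzyme's apparent preferences.

Gene-finding programs learn from known genes with some surrounding DNA attached. Long flanks can, for unknown reasons, make SNAP worse at finding exons while barely affecting GlimmerHMM. In both examples, a common setting helps decide the winner.

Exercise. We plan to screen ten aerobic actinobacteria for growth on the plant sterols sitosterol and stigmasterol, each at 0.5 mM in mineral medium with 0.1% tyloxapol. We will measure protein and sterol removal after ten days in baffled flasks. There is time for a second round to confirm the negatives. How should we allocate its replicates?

Solution. Twenty different pairings share one formulation. Whenever a default suits candidates unequally, repetition reproduces the handicap along with the result. Tyloxapol stands where the magnesium level and flank length stood, so identical repeats could make us confident in false negatives.

On cholesterol and testosterone, the solubilizer required varies with the strain–steroid pair, and neither solubility nor growth on the other steroid predicts it. For plant sterols this is a suspicion, which the second round should test. Magnesium and flank length can be adjusted along a scale, but here we must also change the substance, because one carrier cannot be relied on to replace another. Divide each negative pair's flasks among no carrier, tyloxapol and 0.5–1.5% methyl-β-cyclodextrin, checking tolerance first. Reserve steroid-free and uninoculated controls for each condition, then replicate with the space left. Reproducible net growth with removal in any condition overturns the negative.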